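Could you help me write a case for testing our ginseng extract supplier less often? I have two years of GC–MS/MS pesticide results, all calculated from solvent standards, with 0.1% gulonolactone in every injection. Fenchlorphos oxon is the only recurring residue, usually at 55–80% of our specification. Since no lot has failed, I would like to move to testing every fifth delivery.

What stands out is fenchlorphos oxon measured against solvent standards with gulonolactone. Like paraoxon-methyl, it can read about half its true level in herbal extracts, possibly because protectant and matrix interact. Your passing lots may therefore include failures.

Postpone reduced testing and hold lots reading above roughly half the specification. Evidence is limited, so compare cleaned, spiked extract with equivalent solvent standards, with and without protectant, subtracting unspiked responses. If it reads low, requantify retained samples by standard addition, verified with an independent spike at the limit. Judge the supplier on those values.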